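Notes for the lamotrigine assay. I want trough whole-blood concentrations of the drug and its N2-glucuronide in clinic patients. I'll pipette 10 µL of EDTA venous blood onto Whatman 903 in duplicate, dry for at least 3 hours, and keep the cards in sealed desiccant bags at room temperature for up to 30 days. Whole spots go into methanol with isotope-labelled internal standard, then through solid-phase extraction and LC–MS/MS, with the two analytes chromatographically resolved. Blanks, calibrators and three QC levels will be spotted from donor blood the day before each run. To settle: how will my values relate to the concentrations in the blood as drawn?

Let's start with what the detector sees: ions of a chosen mass transition at a chosen retention time, divided by the internal standard signal. The glucuronide can fragment in the source and mimic lamotrigine, but we have resolved the two, so that signal lands elsewhere. With no drug present, we would see only internal standard, and our blanks check that background.

Next, our patient spots may be 30 days old while our calibrators are one day old. If the glucuronide hydrolysed, we would read it low and the parent high, and an internal standard added at extraction could not correct that. We would need roughly 10–15% conversion or loss to matter. However, lamotrigine is a robust molecule, and its conjugate is a quaternary N-glucuronide, without the reactive ester that makes acyl glucuronides labile. Drying and desiccant also suppress both enzymatic and chemical hydrolysis, so loss on that scale is unlikely. QCs stored for 30 days would document this during ordinary validation.

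What about haematocrit? It changes how far blood spreads, but we extract the whole of a pipetted 10 µL, so area drops out. Any remaining effect on recovery should be modest at ordinary haematocrits.

So we should expect our values to match the whole-blood concentrations as drawn for both analytes, within normal assay error of roughly 15%, or 20% near the quantification limit, with no storage correction. They remain whole-blood values, so comparing them with plasma ranges would need a separate conversion.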